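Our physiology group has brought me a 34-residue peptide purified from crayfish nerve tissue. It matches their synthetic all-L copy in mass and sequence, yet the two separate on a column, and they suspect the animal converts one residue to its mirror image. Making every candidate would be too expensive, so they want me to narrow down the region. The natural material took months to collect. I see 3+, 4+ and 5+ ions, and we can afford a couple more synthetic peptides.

My first purchase should be a version with one known D-residue near the middle. I need it to choose the precursor charge. Instinct says that 3+ would best preserve stereochemical effects by limiting proton mobility, but a low charge can lose the site altogether while yielding an excellent ladder. The preference for 4+ rests on a single lipidated peptide, so I will try all three charges on the standards and see which recovers the known position.

Only then will I inject the crayfish material. I'll take around twenty HCD spectra each of it and the all-L copy, starting at 20% normalised energy. After matching b and y ions to 10 ppm, I'll scale each by their summed intensity and calculate natural minus synthetic for each y²⁺ ion. The biggest increase that passes a t-test marks a cleavage just C-terminal to the likely site. If it were y18, I would suspect residue 16 or 15, quote a three-residue stretch, and order an epimer to confirm.

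Separate all-L runs should show no difference. If the natural peptide shows none either, a site near a terminus remains possible.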